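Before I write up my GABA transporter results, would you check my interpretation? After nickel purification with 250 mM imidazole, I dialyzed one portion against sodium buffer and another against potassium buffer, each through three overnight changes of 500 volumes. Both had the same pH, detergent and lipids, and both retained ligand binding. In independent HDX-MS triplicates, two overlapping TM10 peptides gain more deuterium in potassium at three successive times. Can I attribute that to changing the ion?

The standard analysis subtracts one state's uptake from the other's, and its weakness is that a leftover additive may act on only one state. With directly diluted serotonin transporter eluate, for instance, imidazole can boost TM10 and TM12/C-terminal helix exchange in K+ without an appreciable effect in Na+.

Your three dialysis changes, however, leave negligible imidazole and also clear the eluate's sodium from the potassium sample. The weakness does not apply, so analyze the data you have.

For each peptide and time, subtract mean sodium uptake from mean potassium uptake. Obtain the standard error as √(s₁²/3 + s₂²/3), using the two standard deviations, and apply your normal significance test. Thresholds often fall around 0.3–0.5 deuterons, but let your own scatter set yours.

If the differences pass, their agreement across overlapping peptides and successive times supports your reading. Write that replacing sodium with potassium increases exchange in TM10, consistent with greater flexibility or solvent exposure, and describe the dialysis in your methods. No further imidazole control is needed.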